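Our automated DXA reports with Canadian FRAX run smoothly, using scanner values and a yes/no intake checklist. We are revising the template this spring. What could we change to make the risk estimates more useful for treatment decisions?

The most useful change is to replace the yes/no fracture question with the site, date and mechanism of each fracture. FRAX scores one old wrist fracture the same as several recent vertebral fractures, so it understates risk in the people who most need treatment.

I would keep standard FRAX as the main number and add the following:

- Flag hip, vertebral or multiple fragility fractures, which support treatment regardless of score. Flag fractures within two years for prompt attention.
- When all fractures are over two years old, multiply major fracture probability by 1.3 for a clinical vertebral fracture or two or more fragility fractures (once if both), and hip probability by 1.7 for two or more. Don't count skull, neck, hand, ankle, foot or imaging-only vertebral fractures. A lone hip fracture needs no multiplier. Label these as approximate, especially for hip risk and in men, and check them against local outcomes if you can.
- Ask how many falls occurred in the past year. Two or more suggest the score is too low.
- Record glucocorticoid dose. Above 7.5 mg of prednisone daily, multiply major fracture probability by about 1.15 and hip probability by 1.2. Below 2.5 mg, use 0.8 and 0.65.
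- Note spine and hip discordance. Raise or lower major fracture probability by a tenth of its value per rounded T-score difference between spine and neck.
- Ask about type 2 diabetes, where FRAX underestimates risk, and current osteoporosis treatment, since the score cannot measure response.

Then tie the conclusion to the 2023 Osteoporosis Canada guideline, applying thresholds after any adjustment. It recommends treatment at 20% or more, or with a T-score of -2.5 or lower from age 70. It suggests treatment at 15 to 19.9%, or with that T-score under 70.

If your scanner supports it, add vertebral fracture assessment for patients with height loss, those scoring 15 to 19.9%, and those over 65 with osteoporotic T-scores, because a silent fracture can change the decision. Trabecular bone score helps mainly near thresholds. FRAXplus offers several of these adjustments, but I wouldn't stack them, as combinations are not well validated. Show the dominant adjustment and mention the rest in words.

If space is tight, prioritize fracture details and falls. Pilot the form on about 50 patients, with technologists confirming the answers, and store everything as separate fields, including an unknown option so that blanks don't silently become no.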